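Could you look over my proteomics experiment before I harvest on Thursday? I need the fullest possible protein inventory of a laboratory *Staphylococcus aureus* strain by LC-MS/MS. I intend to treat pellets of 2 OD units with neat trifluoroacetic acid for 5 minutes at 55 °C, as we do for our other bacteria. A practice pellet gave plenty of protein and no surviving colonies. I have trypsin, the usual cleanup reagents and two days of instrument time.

Switch to bead-beating. In this species, your acid treatment may deliver only about a third as many identified peptides, while killing and protein yield look perfectly satisfactory. Mechanical disruption matters much more than buffer choice.

1. Heat each pellet in 500 µL of 2% SDS at 95 °C for 10 minutes.
2. Beat with 0.1 mm silica beads at 6.5 m/s, three times for 45 seconds, resting for 90 seconds between cycles.
3. Spin at 10,000 × g for 5 minutes and collect the supernatant.
4. Bind 20 µg of protein to 150 µg of SP3 beads in 70% ethanol. Wash three times with 80% ethanol and once with acetonitrile.
5. Reduce, alkylate and digest with 1:50 trypsin overnight at 37 °C.

Confirm inactivation again for this procedure.

Evidence across strains is thin. If you would still prefer acid, prepare one culture both ways in triplicate, and run equal peptide loads identically with match-between-runs off. Adopt it only if fully cleaved peptide counts, proteome coverage and precision are comparable.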